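To follow iron-sulfur clusters being assembled on a protein, researchers spray the working enzyme mixture into a mass spectrometer. The usual buffer, ammonium acetate, sprays well but slows assembly, perhaps by competing for iron or an enzyme site. Clean spectra give no warning. More generally, a medium's influence stays invisible while every sample shares it.

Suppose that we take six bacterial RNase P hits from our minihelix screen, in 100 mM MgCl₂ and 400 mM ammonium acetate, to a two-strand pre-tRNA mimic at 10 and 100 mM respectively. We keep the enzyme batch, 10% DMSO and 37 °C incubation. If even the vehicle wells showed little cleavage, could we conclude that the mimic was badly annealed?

Those wells all share an additive in enormous excess over the reactants, enough for slight interference to become severe. DMSO stands where the acetate stood, although the mechanisms need not match. It would lower the rate, and we might throw away sound RNA.

This enzyme can tolerate 30% DMSO in the minihelix conditions, but only about 2% with the mimic in lower magnesium and salt. Weakened RNA folding is a possible, untested explanation. Expect 10% to inhibit, and proceed as follows.

1. Measure initial rates with the mimic at 0, 0.5, 1, 2, 5 and 10% DMSO. Investigate annealing if solvent-free cleavage is also poor.
2. Calculate the percentage needed as 100 × top dose / stock concentration.
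3. If that level slows cleavage, concentrate the stocks or dissolve fresh solid in PEG 200, which can work at 10% final.
4. Confirm solubility, titrate the PEG, and keep solvent-free wells on every plate.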